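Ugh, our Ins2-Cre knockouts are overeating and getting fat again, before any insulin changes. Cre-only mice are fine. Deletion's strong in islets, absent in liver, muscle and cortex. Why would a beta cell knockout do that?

My best bet is that you are also deleting the gene in the hypothalamus. The common Ins2-Cre (RIP-Cre) transgenes are active in neurons that regulate feeding and energy balance, and overeating before insulin changes fits that well. A clean cortex doesn't exclude it, and healthy Cre-only mice only show that Cre itself isn't responsible.

Less likely, the islets could be releasing too little amylin or mistiming insulin after meals, which fasting measurements would miss. I'd work through it in this order:

1. Run your recombination PCR on mediobasal hypothalamus and brainstem from three or four knockouts, with islets as the positive control and Cre-negative floxed tissue as the negative. Look for the deleted band, since loss from a few neurons can disappear in bulk qPCR.

2. Locate the affected cells using RNAscope against the floxed exon or a validated antibody, concentrating on the arcuate and neighbouring nuclei. An Ai14 reporter cross helps, but reporters can recombine more readily than your allele.

3. Pair-feed young knockouts to control intake, starting before weights diverge. If they still gain extra fat, energy expenditure or fuel storage is affected too. Measure glucose, insulin and amylin during a test meal at that age to check the islet explanation.

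4. Make the decisive comparison with the Ins1-Cre knock-in, which largely spares the brain. If islet deletion is equally good and the mice stay lean, the obesity almost certainly arises outside beta cells. If it persists, pursue secretion in isolated islets. Avoid Pdx1-Cre as the replacement, because it also recombines in the hypothalamus.

If you can't import a line, inject AAV-Cre into the hypothalamus of adult floxed mice, with AAV-GFP controls. Overeating would support a central cause, although a negative result would leave a developmental effect open.

Meanwhile, save brains from every cull, and do your glucose tolerance tests before the weight gain, since obesity will confound any beta cell phenotype.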